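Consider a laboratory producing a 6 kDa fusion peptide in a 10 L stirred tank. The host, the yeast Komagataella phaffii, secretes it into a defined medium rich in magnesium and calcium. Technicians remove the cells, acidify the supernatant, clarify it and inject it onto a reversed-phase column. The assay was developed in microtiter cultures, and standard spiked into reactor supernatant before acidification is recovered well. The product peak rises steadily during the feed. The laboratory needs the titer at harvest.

Data like these arise when a secreted peptide dissolves in the medium, stays soluble in acid and gives a peak proportional to its concentration. The calculation therefore depends on sample preparation carrying the product through to the column.

That assumption can fail badly for E. coli grown in stirred tanks with strong Lpp depletion. Such cells shed outer membrane vesicles that probably shield peptide from acid extraction, even while a free spike is recovered. Those samples call for a Tricine gel of SDS-solubilized supernatant.

Here the host is a yeast, which has neither Lpp nor a bacterial outer membrane. The salts and the reactor do not by themselves create the problem, and spike recovery is a reasonable check for freely dissolved product.

Proceed with HPLC as usual. Fit peak area against concentration for purified standards, read the harvest sample within the linear range, and multiply by the dilution introduced during preparation. Report the mean and spread of replicate preparations. To express the result per liter of broth, multiply by the liquid volume fraction.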